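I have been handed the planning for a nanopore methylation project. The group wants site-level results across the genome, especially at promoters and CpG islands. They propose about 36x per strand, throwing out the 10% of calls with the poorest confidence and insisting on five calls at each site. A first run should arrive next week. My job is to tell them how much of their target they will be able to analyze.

Ordinarily I would take a coverage distribution, keep each call with probability 0.9, and read off an extra loss below 1%. The trouble is that this makes all sites equally easy to call. Some are probably ambiguous on almost every read, and they can disappear while the mean stays above thirty. Turning up my assumed failure rate would not represent them, and ordering more reads might barely help.

For now I will tell the group to expect about 10% of island sites to go, plus the usual shallow ones. I will also warn that the casualties seem to lean unmethylated, so averages of what remains could be biased upward.

When the run arrives, I need two numbers per site: N before the filter and V after it. I will set the threshold once for the whole genome and treat strands exactly as we will at the end. My main result will be count(N ≥ 5 and V < 5) over all sites in each context, with N < 5 reported alongside. My contexts are islands, GC-content bins, and the two promoter classes on either side of an observed-to-expected CpG ratio of 0.6. The real spread of V in our targets then goes into the power calculation.

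Can I trust the sites that survive? I will flag any where (N − V)/N is greater than the genome-wide discard fraction and redo the analysis without them. Many flags will be mere sampling noise, but that subset may be less dependable.

If the gaps hurt, I will try loosening the threshold or changing callers. I cannot assume that dropping the filter altogether is harmless. I should also ask for bisulfite data and look at lost, flagged and unflagged sites in turn, since the overlap between methods omits the very sites I am worried about.

My opening figure rests on slim evidence and may not carry over to our model, chemistry or pooled strands. I will compare N − V with binomial expectations, and use the simple calculation only if they agree.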